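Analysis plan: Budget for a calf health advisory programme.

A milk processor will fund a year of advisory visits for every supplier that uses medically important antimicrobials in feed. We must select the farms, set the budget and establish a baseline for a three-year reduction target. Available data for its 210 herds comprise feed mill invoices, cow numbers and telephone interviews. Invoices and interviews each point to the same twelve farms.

Eligibility will be settled before costing. Farms buying premixes from their veterinarian are absent from mill invoices and may not report those treatments by telephone. A budget for twelve could therefore cover only about half the eligible farms. A later switch from mill to clinic purchases would also look like a reduction.

1. We will request sales and prescriptions from all practices serving the 210 herds, including handwritten and still-valid older prescriptions. Follow-up calls will cover outbreak medication added to feed or milk.
2. We will reconcile prescriptions with mill deliveries and clinic sales in both directions. A purchase or reported use will qualify a farm. Unfilled prescriptions will be tabulated separately.
3. The budget will equal qualifying farms × cost per farm.
4. Baseline grams will equal feed kilograms × mg/kg ÷ 1000, prorated to the year and divided by cow-years. Ionophores will be reported apart, and the final assessment will use identical sources.

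We will not simply double twelve, because evidence on the shortfall is limited and a multiplier cannot identify farms. Without clinic records, the farm list and budget will be presented as minimums.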